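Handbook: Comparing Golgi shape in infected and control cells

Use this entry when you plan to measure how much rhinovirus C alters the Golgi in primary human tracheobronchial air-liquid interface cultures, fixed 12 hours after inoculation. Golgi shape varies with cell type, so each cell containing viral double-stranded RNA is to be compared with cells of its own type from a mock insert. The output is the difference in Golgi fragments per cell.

1. Stain infected and mock inserts for FOXJ1 and acetylated α-tubulin. Rhinovirus C replicates mainly in FOXJ1-positive, ciliated-lineage cells here, and only some have tufts, so matching by tufts selects wrong-lineage controls.
2. Record both markers separately in infected cells to check this, because the evidence is images without counts and results vary between labs.
3. Replace FOXJ1 if many tufted cells lack it, since it would be missing lineage members.
4. Otherwise, expect some untufted FOXJ1-positive cells, and compare all FOXJ1-positive infected cells with FOXJ1-positive mock cells, noting tuft status alongside.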